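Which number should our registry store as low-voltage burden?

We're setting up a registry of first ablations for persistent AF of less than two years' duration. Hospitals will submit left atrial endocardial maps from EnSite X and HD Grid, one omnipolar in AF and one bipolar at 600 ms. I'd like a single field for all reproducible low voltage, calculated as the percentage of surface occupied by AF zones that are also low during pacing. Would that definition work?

Best answer: At some atrial sites, recorded voltage depends on the activation rate. Of the AF zones that look normal at 600 ms, all but about a tenth are low again at 250 ms. Your field would capture fixed burden, but omit roughly two reproducible zones from the average patient.

Have hospitals submit pre-ablation bipolar maps at both cycle lengths, holding catheter, settings and pacing site constant and requiring 1:1 capture. Around 7,500 points per map is workable. Trim off the pulmonary veins and mitral annulus, pair points separated by less than 3 mm along the surface, and agree on one overlap rule beforehand.

With low voltage defined as below 0.5 mV, give each class of AF zone a field:

- Fixed zones are low at 600 ms.
- Functional zones are normal at 600 ms and low at 250 ms.
- Unconfirmed zones are normal at both.
- Probably functional but untested zones are normal at 600 ms in patients whose fast pacing loses capture or restarts AF.

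Calculate each burden as 100 × class area ÷ included surface area. Publish functional burden under its own name, outside any total labelled fibrosis.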